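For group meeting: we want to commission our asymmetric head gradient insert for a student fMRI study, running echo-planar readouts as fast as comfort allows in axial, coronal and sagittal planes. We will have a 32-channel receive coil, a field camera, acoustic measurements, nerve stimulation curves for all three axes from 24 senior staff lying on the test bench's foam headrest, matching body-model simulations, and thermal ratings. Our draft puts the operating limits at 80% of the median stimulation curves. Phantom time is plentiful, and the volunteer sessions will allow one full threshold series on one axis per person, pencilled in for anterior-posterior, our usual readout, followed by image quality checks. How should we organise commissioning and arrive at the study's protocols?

Heating, acoustic resonances and trajectory errors could all cap our speed, but we can settle those on phantoms. The same goes for the extra concomitant fields of an asymmetric design, which the field camera can measure off-centre. None of this needs volunteer time.

What phantoms cannot tell us is where the induced current will run in a student. Our curves describe senior staff on a foam headrest. The receive coil may hold the head higher or at a different depth, and smaller shoulders may let it sit further in. That could move the strongest electric field between the brow, face and neck, changing thresholds differently for each axis. Younger people may also be more sensitive. We don't know the size of either effect, and simulations matching the bench arrangement don't independently confirm the new one.

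Does 80% of the median cover this? If thresholds vary between people by around 20%, roughly one person in six would already feel stimulation at that level, before any shift. Testing only anterior-posterior would give us one good correction, with no grounds for applying it elsewhere. A coronal slice cannot even use that axis for readout. Fortunately, one axis per person need not mean the same axis for everyone, and the bench curves can supply the shape while smaller groups estimate each offset.

We will finish the phantom work first, then divide student-aged volunteers among all three axes, measuring thresholds in the receive coil with the study's padding and echo-planar waveform. We will set each axis's limit below the low end of its measured thresholds, never above the scanner's safety limits, and give each plane its fastest permitted in-plane readout. The planned image checks will then show whether those protocols, blips included, are both clean and comfortable.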